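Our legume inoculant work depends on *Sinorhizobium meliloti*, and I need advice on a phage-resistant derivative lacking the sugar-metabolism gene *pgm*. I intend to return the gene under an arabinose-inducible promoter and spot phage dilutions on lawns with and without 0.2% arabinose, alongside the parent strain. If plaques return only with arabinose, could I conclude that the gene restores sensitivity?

Add the mutant carrying empty vector, with and without arabinose, on identical plates. In *Erwinia amylovora* CFBP1430 lacking *pgm*, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 without the gene. That isn't established for *Sinorhizobium*, but if it holds, your design would mistake the sugar's effect for complementation. Your parent strain, sensitive either way, cannot warn you.

If the induced empty-vector lawn stays resistant while the complemented one shows plaques, credit the gene. If both show plaques, credit only the gain in titer. With no gain, try the native promoter first.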